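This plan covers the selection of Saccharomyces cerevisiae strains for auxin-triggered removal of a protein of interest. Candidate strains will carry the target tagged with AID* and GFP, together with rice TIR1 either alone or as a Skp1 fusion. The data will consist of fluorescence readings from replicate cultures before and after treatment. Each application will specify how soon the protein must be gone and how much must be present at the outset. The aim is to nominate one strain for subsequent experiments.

The natural first move is to pick the Skp1 fusion for speed, since it should favour ligase assembly and performs well in fission yeast. In S. cerevisiae, that choice can delay depletion severalfold. Our working expectation is that plain TIR1 clears nuclear targets in tens of minutes while costing roughly a third of their baseline. The fusion should preserve the baseline but take two to three hours. Urgent applications will therefore default to plain TIR1, and those sensitive to starting abundance will default to the fusion.

Construction. Both receptors will use one medium-strength promoter, as overexpression promotes basal degradation. The tag will occupy a terminus unnecessary for function. Cup1 will be considered as an outer cap for the degron, and any substitute cap will be validated separately.

Baseline. Using background-subtracted fluorescence F from untreated cultures, we will compute leak = 1 − F(receptor)/F(no receptor). The denominator will come from the same tagged construct, so that tag effects are not counted as leak.

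Kinetics. Early log cultures will receive 1 mM of the auxin NAA, and we will report F(t)/F(0). Receptor-free cultures will be treated in parallel, because even stable GFP can dim somewhat. Nuclear targets will be read every few minutes at first, and slower cytosolic targets will be followed for several hours.

Selection. We will discard designs that miss the deadline and nominate the least leaky of those remaining.

Validation. The nominee will be compared with untagged cells, without auxin, for target abundance and a relevant phenotype. Neither normal growth nor use of the fusion will count as proof of a harmless tag.

Production use. Where titre matters, induction will be tested on both sides of the diauxic shift. Competing enzymes may be best removed early, whereas growth arrest should follow pathway induction.

Limits. The expected ranking rests on reporters under few conditions and has no established mechanism. Our measurements will override it, and other species, fusions or TIR1 variants will require fresh testing.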